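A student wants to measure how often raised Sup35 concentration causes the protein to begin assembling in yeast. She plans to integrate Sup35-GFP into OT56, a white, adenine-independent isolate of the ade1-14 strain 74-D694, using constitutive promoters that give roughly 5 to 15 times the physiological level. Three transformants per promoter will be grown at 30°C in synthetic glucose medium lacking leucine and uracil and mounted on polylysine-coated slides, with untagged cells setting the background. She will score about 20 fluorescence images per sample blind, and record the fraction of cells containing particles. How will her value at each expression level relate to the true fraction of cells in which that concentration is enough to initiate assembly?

Her score measures initiation only if the cells start without Sup35 seeds, and the host's phenotype argues against that. The ade1-14 allele contains a premature stop codon, so cells with soluble Sup35 are red and require adenine. OT56 is white and adenine-independent because it carries strong [PSI+], in which Sup35 is already aggregated and the stop codon is read through. New Sup35-GFP will join those inherited aggregates in essentially every cell. Untagged cells correct for autofluorescence but cannot subtract this seeding.

The strain also carries [PIN+], which promotes new Sup35 nucleation. That adds little when Sup35 seeds are already present, but it will matter greatly in choosing a replacement host.

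Her values will therefore overestimate initiation, probably being high and fairly flat across the promoters, with the greatest excess at the lowest expression. Any trend would mainly reflect particle visibility or the toxicity of excess Sup35 in [PSI+] cells. She should use a red [psi−] derivative, for example by curing on 3 to 5 mM guanidine hydrochloride before integration, and confirm that low-level Sup35-GFP is diffuse. Curing generally removes [PIN+] too, which suits a test of concentration alone, although initiation may then be rare. A [psi−] [PIN+] host would measure assisted initiation.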